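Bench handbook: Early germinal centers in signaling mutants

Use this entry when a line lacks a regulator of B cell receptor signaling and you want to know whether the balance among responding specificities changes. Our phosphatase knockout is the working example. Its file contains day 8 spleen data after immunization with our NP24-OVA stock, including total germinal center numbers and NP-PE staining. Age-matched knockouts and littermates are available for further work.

1. Set the NP24-OVA aside. It lets NP-specific cells crowd out nearly all OVA-specific cells, so a real competition phenotype can look normal.

2. Couple your own series, because hapten density sets the balance. Combine NP-OSu (100 mM, DMSO) and OVA (10 mg/mL, carbonate buffer, pH 8) at approximately 1, 5 and 10 moles per mole. After a night at room temperature, spin out solids and dialyze against PBS to remove free hapten.

3. Shortlist preparations near 3 and 9 NP per OVA, using (A430/4230)/(A280/30590). These usually favor OVA and NP, respectively.

4. Never skip the wild-type pilot, because absorbance gives only a nominal density. Inject 100 µg intraperitoneally in a 1:1 mixture with alum and harvest on day 8. Accept a pair only if dominance flips between them and both populations remain easy to count. Then immunize both genotypes with each.

5. Stain for both competitors, since NP alone cannot show their balance. That morning, incubate singly biotinylated OVA with streptavidin-PE (4.1:1 molar) on ice for two hours. Run this tetramer and NP-PE in parallel tubes because they share a fluorophore. Gate live B220+ Fas+ GL7+ cells.

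6. In every mouse, divide the specificity that leads in wild types by the one that trails. Record both frequencies, their total and germinal center size too, as composition can change without growth.

7. Look for reversal. Losing a restraint on dominance should help OVA at low density and NP at the higher density. One specificity benefiting throughout suggests a repertoire or antigen effect.

8. Check other explanations with naive precursor counts, serum IgG1 to both targets and an ELISA for masked OVA epitopes.

9. Test intrinsic action by B cell-specific deletion, which may reproduce the effect only partly. Mixed chimeras measure competition between genotypes, so a negative chimera cannot settle this question.

10. Keep claims narrow and replicate them, because the approach rests on one gene at day 8. It cannot separate competition before and after germinal center entry, or assess sequence diversity and later selection.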